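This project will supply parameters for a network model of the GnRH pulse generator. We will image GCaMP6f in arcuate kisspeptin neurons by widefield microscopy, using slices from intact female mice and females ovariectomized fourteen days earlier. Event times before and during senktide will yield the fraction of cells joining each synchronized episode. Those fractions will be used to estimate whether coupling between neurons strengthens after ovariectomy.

Coupling estimates require comparable event detection, so acquisition will be validated in both groups before any fitting. Ovariectomy can make these cells severalfold brighter between events, even under a constitutive promoter, with no evident gain in indicator protein or baseline event rate. Light suited to intact slices could then flatten successive senktide-evoked events into one saturated plateau. Light suited to ovariectomized slices could lose intact events in noise, mimicking weak coupling.

Because the size of this shift is poorly established, we will measure it in pilot slices at a common nonsaturating setting, then apply our highest senktide concentration to both groups.

Unless one setting serves both, we will lock gain and exposure and tune illumination to give similar resting histograms. Our starting target will keep nine-tenths of pixels below about 30% of the camera's maximum. Delivered power will be recorded for each slice.

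Traces will be converted to (F − F0)/F0, with F0 taken from event-free frames, and thresholds will follow each cell's noise. Participation fractions will enter the model only after we confirm unclipped peaks and similar adjusted baselines and bleaching.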